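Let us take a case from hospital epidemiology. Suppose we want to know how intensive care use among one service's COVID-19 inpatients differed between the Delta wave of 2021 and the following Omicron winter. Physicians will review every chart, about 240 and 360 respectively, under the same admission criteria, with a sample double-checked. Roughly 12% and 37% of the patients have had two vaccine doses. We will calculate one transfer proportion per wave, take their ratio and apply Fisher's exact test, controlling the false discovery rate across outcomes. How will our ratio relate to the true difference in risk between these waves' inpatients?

A risk ratio and Fisher's test are built for two groups of independent patients, each with a clear denominator and a fully observed yes-or-no outcome. Your complete chart review under common admission criteria fits that well, provided each patient is counted once and followed to the end of the stay.

The tempting objection is that vaccination rose from 12% to 37%. As a rough illustration, if two doses halved transfer risk among inpatients, that change alone would give an Omicron-to-Delta ratio of 0.815/0.94, or about 0.87. This would matter if you attributed the ratio to the variants' intrinsic virulence. But you are asking how risk differed between the patients actually admitted in each wave, and their vaccination status is part of that difference. Adjusting it away would answer another question.

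Similarly, bed pressure or transfer thresholds might have changed. That would complicate using transfer as a measure of severity, but your outcome is intensive care use itself, which the charts should record reliably.

Your ratio should therefore estimate the true relative risk between these waves' inpatients without material systematic bias. It describes the reviewed patients directly, and as an estimate of underlying risk it carries ordinary sampling error. With roughly 40 to 50 transfers per wave, for example, the 95% interval would extend about 1.5-fold either way. Fisher's test and false discovery control affect the significance claim and leave the ratio unchanged. Report it as a comparison between waves, with its interval and both proportions to show the absolute difference.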